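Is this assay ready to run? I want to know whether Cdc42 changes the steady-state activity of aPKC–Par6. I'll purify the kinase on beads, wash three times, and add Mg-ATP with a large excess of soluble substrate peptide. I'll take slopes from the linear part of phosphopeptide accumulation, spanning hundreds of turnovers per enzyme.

Washed enzyme can lack a loosely bound ligand, which matters when the measurement depends on its starting state. That is the trouble in Lgl release assays. Isolated aPKC–Par6–Lgl behaves as mostly nucleotide-free, so ATP rapidly dissociates it, bypassing the slow ADP departure that Cdc42 and Crumbs appear to speed up. Those assays need Mg-ADP preloading, then modest ATP at low temperature.

Your slopes, however, cover hundreds of turnovers. Each one makes fresh ADP, which must leave before the next ATP binds, so an initially empty pocket affects only the first cycle. Go ahead without preloading: add ATP to matched beads with and without Cdc42, and compare the linear slopes.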